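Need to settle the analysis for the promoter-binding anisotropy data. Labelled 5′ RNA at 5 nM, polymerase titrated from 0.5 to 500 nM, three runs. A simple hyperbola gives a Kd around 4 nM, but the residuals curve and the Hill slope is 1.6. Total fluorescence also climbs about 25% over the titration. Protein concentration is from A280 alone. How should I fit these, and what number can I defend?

Fit the quadratic tight-binding equation with an intensity correction. For now, I'd report an apparent Kd below about 5 nM. Your probe concentration is close to the midpoint, so it depletes free protein, which can explain both the residuals and the Hill slope without cooperativity.

Use f = (S − sqrt(S² − 4PL))/(2L), where f is fraction bound, P is total protein, L is 5 nM and S = P + L + Kd. Because bound RNA is brighter, fit anisotropy as r = [(1 − f)r_free + Qf r_bound]/(1 − f + Qf). Fix Q near 1.25, after checking that the intensity rise saturates with binding and is absent with protein alone.

Fit each run separately to see the scatter, then globally with a shared Kd and a profile-likelihood interval. I'd expect roughly 2 nM, but if the interval reaches zero, quote only the upper limit. A280 counts inactive protein and contaminating RNA, so true binding may be tighter.

For a firm number, repeat with 0.5 nM probe or less, if signal allows, titrating from about 0.02 nM in low-binding plates with 0.01% Tween 20. Read at 30 and 90 minutes to check equilibration. Also titrate against 50 to 100 nM RNA, where the breakpoint gives the active fraction, assuming one site. Consider a second site only if the steepness persists at low probe.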